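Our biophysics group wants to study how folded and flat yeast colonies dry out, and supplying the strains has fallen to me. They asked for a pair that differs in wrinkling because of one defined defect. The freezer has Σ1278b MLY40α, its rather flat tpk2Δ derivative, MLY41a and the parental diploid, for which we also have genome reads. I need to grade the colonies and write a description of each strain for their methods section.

A mutation can be almost silent in a parent and still determine how a knockout looks. MLY40α has such a mutation, RIM15 1216G>T, which ends the protein before its kinase domain. Losing TPK2 or MGA1 normally does little to wrinkling, but in that background it removes much of it. Even with the exact parent alongside, I would be describing two defects as one.

My order of work will be as follows.

1. I will sequence RIM15 in both haploids and search our reads for other stops and frameshifts. Heterozygous positions in the diploid will show where its parents differ.
2. I will delete TPK2 in MLY41a once it is confirmed intact, and relabel the old derivative as a double mutant. If I need an α parent, I will repair its allele and resequence it.
3. I will pair only strains of the same lineage, ploidy and mating type. Here, α colonies are a bit simpler independently of RIM15, and diploids are mostly smooth anyway.
4. If the new and old knockouts disagree, I will mate the new one to a differently marked MATα rim15Δ. From tetrads I will collect wild type, each single mutant and the double, in both mating types.
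5. I will grow several segregants of each class together on yeast extract and peptone agar with 0.5% glucose, then grade coded plates on day six. Within a mating type, a drop from wild type that exceeds the two single-mutant drops combined indicates synergy.
6. I will return RIM15 to the double mutant and look for the mild tpk2Δ appearance.

That last check matters because the evidence for this interaction is qualitative, and adding ordinal grades is approximate. I should also warn the group that double mutants keep some folds, and that the stop allele is usually milder than a complete deletion. Any direct effect of these genes on drying needs its own test.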